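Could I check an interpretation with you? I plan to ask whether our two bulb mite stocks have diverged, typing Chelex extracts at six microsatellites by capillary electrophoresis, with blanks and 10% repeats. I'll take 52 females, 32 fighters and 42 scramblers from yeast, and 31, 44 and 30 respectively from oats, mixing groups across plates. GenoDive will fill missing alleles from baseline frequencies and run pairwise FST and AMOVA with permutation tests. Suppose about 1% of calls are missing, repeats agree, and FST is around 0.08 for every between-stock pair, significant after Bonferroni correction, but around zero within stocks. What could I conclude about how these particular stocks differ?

The interpretation depends on whether anything besides different allele frequencies could produce an FST of 0.08 that follows stock boundaries so closely.

One candidate is genotyping error, since Chelex extracts from tiny animals can suffer allele dropout, and null alleles can escape detection even when repeats agree. To create this pattern, errors would have to be substantial and specific to one stock. Mixed plates, concordant repeats and nearly complete calls make that unlikely. A null allele common in only one stock could distort the estimate, but would itself be a genetic difference. Per-locus FST and heterozygote deficits would show whether one marker dominates.

Filling missing alleles could also shift the result, because pooled baseline frequencies pull groups together while group-specific frequencies reinforce their differences. With only 1% of calls affected, either shift should be tiny beside 0.08.

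Finally, sampling a few families could make groups look distinct even if their source cultures were alike. However, separate clusters of relatives would tend to inflate comparisons within stocks too. Females, fighters and scramblers instead agree within each stock, so this is unlikely provided the 126 yeast and 105 oat mites were collected broadly from their cultures.

The supported conclusion is that these two stocks are moderately differentiated at the six microsatellites, with roughly 8% of the variation at those loci attributable to stock. The difference appears in females and both male morphs, with no detectable structure among those groups within a stock. This is good evidence of divergence with too little interbreeding to erase it. It does not establish dietary adaptation, since founder differences and drift could readily produce the same result with one stock per diet. Nor does similarity between fighters and scramblers at these markers exclude a genetic basis for male morph.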